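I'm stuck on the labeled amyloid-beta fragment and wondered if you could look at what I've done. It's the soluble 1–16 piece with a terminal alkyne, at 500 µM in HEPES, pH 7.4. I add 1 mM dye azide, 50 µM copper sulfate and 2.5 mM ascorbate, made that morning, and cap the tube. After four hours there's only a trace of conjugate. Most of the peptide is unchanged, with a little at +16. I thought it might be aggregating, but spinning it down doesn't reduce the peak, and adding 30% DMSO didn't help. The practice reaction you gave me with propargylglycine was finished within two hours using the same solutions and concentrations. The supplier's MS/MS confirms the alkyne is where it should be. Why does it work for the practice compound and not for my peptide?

Your peptide is almost certainly taking up the copper. Residues 1–16 form the metal-binding region of amyloid-beta, with three histidines, and they bind both copper(I) and copper(II). With ten peptides per copper, hardly any catalyst is free, whereas propargylglycine can't hold copper(I) that way. The +16 fits too, because bound copper cycles with ascorbate and oxygen and oxidizes nearby histidines. Your checks already argue against aggregation, bad reagents or a missing alkyne.

I'd use more copper than peptide, with a protective ligand. Protecting the amines is unlikely to be enough, since the histidines could still bind copper. Keep the peptide at 500 µM and the azide at 1 mM, and add 1 mM copper sulfate premixed with 5 mM THPTA. Include 5 mM aminoguanidine to trap ascorbate byproducts, then add fresh ascorbate last, to 10 mM. Use 100 mM HEPES to hold the pH, purge the solutions with nitrogen or argon, and leave little headspace. Don't raise the copper without these precautions, or you'll probably get more oxidation.

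A ligand is worth including from the start with any metal-binding peptide, though how much it helps varies with the peptide and conditions. Try 20 µL first, and check by LC-MS at 15, 60 and 120 minutes, quenching each sample with excess EDTA. To confirm the cause, run your original propargylglycine reaction alongside, with and without 500 µM peptide. If the peptide stalls that reaction too, it is sequestering the catalyst.

If conversion is still slow, go to 2 mM copper with 10 mM THPTA, or switch to BTTAA, which usually gives a faster catalyst. If oxidation is the bigger problem, degas more thoroughly and stop sooner. Adding about 1 mM zinc to compete for the histidines is another option, although it can aggregate the peptide. Should none of that work, order the azide version of the peptide and use a DBCO dye, which needs no copper.

Once the reaction is finished, add 10 mM EDTA before exposing it to air for long, and purify promptly by acidic reversed-phase HPLC. Copper left on the peptide can quench the dye and distort later binding or aggregation measurements, so a simple desalt isn't enough.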